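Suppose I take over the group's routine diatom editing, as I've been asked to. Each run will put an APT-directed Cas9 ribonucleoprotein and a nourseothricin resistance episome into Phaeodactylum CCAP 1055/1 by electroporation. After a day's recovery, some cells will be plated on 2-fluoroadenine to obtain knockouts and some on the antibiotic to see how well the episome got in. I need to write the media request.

I need two recipes, and the knockout one matters most. It must read half-salt L1 agar, 10 µM 2-fluoroadenine and 5 µg/ml adenine. If I requested just the selective drug, almost none of the potential knockout colonies would appear, and I could spend weeks troubleshooting a ribonucleoprotein that had worked.

Whoever makes the media may query this, since APT is what salvages adenine and wild-type growth is poor at that concentration. I'll add a note that the supplement is deliberate and greatly improves recovery of newly edited cells on the drug.

The episome plates are different, because many of those transformants will still have working APT and would be inhibited by the full dose. They get 100 µg/ml nourseothricin, only 1 µg/ml adenine and no 2-fluoroadenine.

Recovery takes 10 ml of plain L1 per sample. Both plate sets then need around two weeks at 18 °C on 16 hours of light, after which I'll sequence both APT alleles in the resistant picks. I'll submit the two recipes separately, with the adenine concentration marked on every sleeve.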